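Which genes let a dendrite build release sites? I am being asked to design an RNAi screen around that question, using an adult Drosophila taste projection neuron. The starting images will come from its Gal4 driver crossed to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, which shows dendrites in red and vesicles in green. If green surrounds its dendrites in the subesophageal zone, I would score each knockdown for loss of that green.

Most people would start by ordering RNAi lines. But this stock turns the adult subesophageal zone green with different taste projection drivers, regardless of whether dendrites or terminals lie there, so my score could be unrelated to dendritic output. First I'll image several Gal4-free brains alongside, with equal reporter dosage and settings. For green clearly exceeding their local range, I'll try tracing it along third-color-labeled membrane in single optical slices. Then I'll look for tagged Bruchpilot-short, an independent release-site marker, on those branches, with its own Gal4-free control. The order waits until both agree.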